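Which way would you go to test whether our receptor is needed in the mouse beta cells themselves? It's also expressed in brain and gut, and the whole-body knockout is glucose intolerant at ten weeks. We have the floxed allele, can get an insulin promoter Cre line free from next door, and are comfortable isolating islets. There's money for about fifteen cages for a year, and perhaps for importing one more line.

I'd import the Ins1-Cre knock-in from the Thorens lab, unless that's what next door has. Older rat insulin promoter transgenes recombine in the brain, the very tissue you need to exclude, and some carry a growth hormone minigene or impair glucose tolerance on their own.

1. Breed for two generations to get Cre-positive flox/flox mice, then cross these to flox/flox for littermate controls. Include some Cre-only animals and match the B6 substrain. Allow about five cages for breeding and ten for cohorts, with first results around month ten or eleven.
2. Meanwhile, compare insulin secretion from knockout and control islets at 2.8 and 16.7 mM glucose, with and without ligand. A defect supports an islet role, though it could be secondary.
3. Test glucose tolerance at ten weeks in 10 to 12 mice per genotype, analyzing sexes separately. Give 2 g/kg after a six-hour fast and sample insulin too. Use both oral and intraperitoneal dosing, a week apart, to expose any incretin contribution.
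4. Confirm deletion in islets and its absence in hypothalamus and gut.

If importing falls through, delete the receptor in dispersed, reaggregated floxed islets with adenoviral Cre. That tests an islet-intrinsic role within weeks, though not beta cell specificity. Inducible Cre is only worth the extra cages if you suspect a developmental effect.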